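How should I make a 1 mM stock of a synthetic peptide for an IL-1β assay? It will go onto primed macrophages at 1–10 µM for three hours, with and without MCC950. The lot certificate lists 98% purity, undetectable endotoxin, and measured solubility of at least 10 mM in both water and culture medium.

Best answer: Endotoxin is what people usually worry about, and your certificate covers that.

Feeding a reconstituted powder to phagocytes raises another issue, since undissolved material lowers the real dose and can itself provoke them. Candidalysin in water can form microparticles that mask its activity and probably trigger NLRP3. Results differ between labs, so its users should check for particles, starting from neat DMSO and testing around 1 µM and below.

That problem requires incomplete dissolution, however. Your stock is tenfold below a concentration already shown to dissolve, and your doses are far lower still. Use sterile water, adding a volume in µL of 1,000,000 × net mg ÷ molecular weight. Dilute into medium and run the assay with a water vehicle control.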